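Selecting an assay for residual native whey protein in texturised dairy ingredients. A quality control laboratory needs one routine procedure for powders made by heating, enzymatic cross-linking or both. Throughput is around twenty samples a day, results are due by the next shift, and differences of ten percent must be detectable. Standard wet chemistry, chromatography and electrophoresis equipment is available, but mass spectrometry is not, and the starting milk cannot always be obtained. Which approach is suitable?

Use precipitation at pH 4.6 followed by reversed-phase HPLC of the soluble α-lactalbumin and β-lactoglobulin, validated by electrophoresis for cross-linked powders. Heat-denatured whey protein precipitates with the casein, and twenty samples can run overnight.

Reconstitute to 1% protein for an hour at room temperature, or in the cold if active enzyme may remain. Adjust to pH 4.6 with acetic acid and sodium acetate, make to volume, centrifuge at 10,000 g for 15 minutes and pass through a low-binding filter. Start with a 300 Å C4 or C8 column at 40 °C, a 30 minute run covering 30 to 50% acetonitrile with 0.1% TFA, and detection at 214 nm.

Report native protein per 100 g of total protein by Kjeldahl, which needs no starting milk. Correct the standards for purity, extract in duplicate and include a control powder daily, aiming for a CV below 3% to resolve ten percent differences. Integrate lactosylated shoulders with their parent peaks.

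Casein cross-linked by transglutaminase can remain soluble, which makes soluble nitrogen alone unreliable. It may also elute under the whey peaks and hide a real loss, even with good spike recovery. For each cross-linked product type, check the extract of your most heavily treated powder by replicate non-reducing SDS-PAGE with calibrated densitometry. If HPLC reads higher, try size exclusion HPLC on the same extract to separate the polymers, but validate that too, since residual casein monomers overlap the whey proteins. Until the gel agrees, report those values as unconfirmed. Native PAGE is useful confirmation but too imprecise for routine results.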